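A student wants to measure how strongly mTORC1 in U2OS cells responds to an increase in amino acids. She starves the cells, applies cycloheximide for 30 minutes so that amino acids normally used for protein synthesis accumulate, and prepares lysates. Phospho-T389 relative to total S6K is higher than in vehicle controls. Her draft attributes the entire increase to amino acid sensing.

**1. What else could have changed during treatment?**

The cells stopped replacing NPRL2, a component of the mTORC1 inhibitor GATOR1. With a 15-minute half-life, the fraction remaining would be 2^(−30/15), or one quarter. She therefore cannot credit amino acids alone. That half-life describes overexpressed, tagged protein, and a causal role is unproven, so the size of her error is unknown.

**2. Which experiment would answer her question?**

She should omit cycloheximide, starve for 50 minutes, and return warm, pH-neutral amino acids, glutamine included, to normal medium levels. Glucose and any dialyzed serum stay constant. After 10 minutes, she should compare phospho-T389/total S6K against mock-treated starved cells.

**3. What if she must block translation?**

She should follow NPRL2 with a depletion-validated antibody, together with phosphorylation and intracellular amino acids, at 0, 5, 10, 15 and 30 minutes in drug and vehicle. Unless the latter two rise before NPRL2 declines, she can claim only a response to translation inhibition. Even then, REDD1 loss might contribute.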